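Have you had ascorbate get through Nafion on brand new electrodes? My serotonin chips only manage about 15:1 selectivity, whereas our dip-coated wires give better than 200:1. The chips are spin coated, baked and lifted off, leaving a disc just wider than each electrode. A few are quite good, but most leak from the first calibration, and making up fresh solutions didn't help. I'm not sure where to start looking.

My best bet is that ascorbate is getting under the edge of the disc. With so little overlap, slight misalignment or lifting opens a path to the electrode, which would explain the occasional good chip.

I'd consider these causes, in order:

1. The rim leaks. Extend the disc 20 to 50 µm beyond the electrode, and use a brief oxygen plasma before coating to clear resist residue. If rims are torn and your resist is only a few micrometres thick, try 15 to 20 µm. Deep wells help each disc dry separately, so liftoff is less likely to pull at its edge. Test one chip first, as the benefit is less certain below millimetre sizes.
2. The film is too thin or has pinholes. Spun films are often much thinner than dipped ones, so measure the step height and try two or three coats, aiming for 300 to 500 nm.
3. Liftoff solvent is damaging underbaked Nafion. Shorten the soak, skip sonication, and anneal afterwards as you do the wires, or try 120 °C for 10 to 20 minutes.

First compare good and bad chips under a microscope, looking for offset, torn or lifted rims. Then blanket coat six chips, keeping the contacts clear, bake as usual, and give three your liftoff soak. If both sets reject ascorbate, blame the patterning. If only the soaked set leaks, it's the solvent. If both leak, look at thickness and bake.

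For working sensors meanwhile, overcoat your existing chips using the wire recipe. Recheck serotonin response time, since thicker films are slower.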